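A screen that insists on the usual sign of something will undercount the cases that come without it. My reading today concerned fruit fly mutants made by removing a mobile DNA element. A line can lose its protein yet give a normal-sized PCR band, possibly through a small regulatory change far away. Selecting by band size throws that mutant out, and the retained lines all seem to confirm the rule.

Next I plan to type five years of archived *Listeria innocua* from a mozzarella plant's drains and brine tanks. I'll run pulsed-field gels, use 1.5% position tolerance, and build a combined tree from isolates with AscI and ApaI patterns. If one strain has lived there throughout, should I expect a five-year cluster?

I should only if that strain can meet my entry condition. The ApaI pattern is my shortened band, and a resident without one is my discarded mutant. Every year's isolates of it would drop out, leaving a convincing tree of short-lived visitors.

This is a real possibility, because whole *L. innocua* clones give clear AscI patterns and no usable ApaI pattern. Methylation might explain it, but that is untested. I'll build the tree from AscI alone. ApaI failures will get one fresh plug and a control that ApaI cuts. If the control and that plug's AscI digest are good, I'll keep the isolate and write the repeated failure into its pulsotype before measuring any spans.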